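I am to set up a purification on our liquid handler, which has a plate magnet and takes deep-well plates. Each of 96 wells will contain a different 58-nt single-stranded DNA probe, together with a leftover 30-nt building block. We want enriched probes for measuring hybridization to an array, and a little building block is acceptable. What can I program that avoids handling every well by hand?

The robot's stock SPRI routine won't do, since it doesn't resolve anything this far below 100 nt. Cutting 96 gel bands would defeat the purpose. I can use isopropanol to move the bead cutoff, though, because at fixed PEG shorter strands need more of it to bind.

Concentration is the main choice. At 7.5% PEG, a 58-mer is half recovered at about 39% and a 30-mer at about 53%. I'll start between them, at 46%.

With beads in 20% PEG, the suspension must make up 0.375 of the mixture. For isopropanol fraction f, total volume is therefore sample volume divided by (0.625 − f). A 50 µl sample at 46% needs 114 µl of suspension and 139 µl of pure isopropanol, which fits our wells.

Those half-recovery points apply to SPRIselect beads and 100 ng of DNA in 50 µl of water. I can't assume identical behavior in our buffer, so my order of work is as follows.

1. I'll check the robot's isopropanol dispensing and keep the plate covered. Capture changes steeply, so a few percentage points matter.
2. I'll put probe and building block in separate wells, in our buffer, at 43%, 46% and 49%.
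3. I'll have the robot mix, allow binding, collect the beads, remove the liquid, wash and elute.
4. I'll measure inputs and eluates by fluorometry and calculate the fraction of each strand recovered.
5. I'll raise the isopropanol if probe is being lost, or lower it if building block comes through. Better yield will cost some purity.
6. I'll run one mixture at the best setting and inspect its electrophoresis trace. It should roughly follow the individual recoveries.

We don't need the near-complete separation that would justify PAGE. If the pilot meets the array's needs, I'll fix that concentration in the program and run the whole plate.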